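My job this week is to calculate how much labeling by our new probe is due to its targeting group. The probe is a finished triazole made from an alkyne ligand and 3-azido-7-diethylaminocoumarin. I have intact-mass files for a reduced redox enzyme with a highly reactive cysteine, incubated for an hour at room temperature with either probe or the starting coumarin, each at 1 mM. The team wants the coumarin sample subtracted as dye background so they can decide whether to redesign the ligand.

The background sample contains an azide, which the finished probe no longer has. At millimolar concentration, that group can react with a reactive cysteine without copper or alkyne. Subtracting this sample could blame the fluorophore for azide chemistry and make a good ligand look poor.

I will first assign the control properly. Relative to reduced enzyme, I need remaining parent at 0 Da, sulfenamide at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da. That means deconvoluting below the parent and distinguishing the last peak from dehydroalanine at −34.08 Da. I do not expect an adduct near +256 Da that keeps its azide.

Vehicle-only and thiol-blocked samples should lack both products. If gentler source settings shift signal from −32 to +230 Da, fragmentation is likely, and counting only the adduct understates the reaction. The evidence for this chemistry in proteins is limited, so I cannot assume how much occurred.

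For the redesign decision, I will request the corresponding aminocoumarin under matched conditions and use that as the dye background.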